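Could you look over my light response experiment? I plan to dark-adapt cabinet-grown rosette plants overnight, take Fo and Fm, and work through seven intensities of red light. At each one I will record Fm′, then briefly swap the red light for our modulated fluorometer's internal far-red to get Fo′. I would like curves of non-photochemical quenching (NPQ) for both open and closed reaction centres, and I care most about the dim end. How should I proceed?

Start without a leaf. An internal far-red lamp can nudge the measuring light upward, and fluorescence rises in proportion. Your Fo′ would then be too high relative to Fo, hiding open-centre quenching, especially at the dim end where the two are close.

Keep your experimental settings and toggle far-red repeatedly, first on a non-fluorescent blank and then on an inert fluorescent standard. Two flat traces mean you can skip correction. If either jumps, my first choice is to subtract the blank's offset and divide each far-red reading by the on/off ratio left in the standard. I would abandon that correction if a second standard, brighter or dimmer, still showed a step after applying it.

Plot (Fo/Fo′ − 1) × Fm/Fo for open centres and Fm/Fm′ − 1 for closed ones. The curves need not meet. Even corrected, wild-type Arabidopsis gives roughly a third less NPQ with centres open, and relaxation during reopening is not responsible. Accept or reject your correction on the standards alone.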